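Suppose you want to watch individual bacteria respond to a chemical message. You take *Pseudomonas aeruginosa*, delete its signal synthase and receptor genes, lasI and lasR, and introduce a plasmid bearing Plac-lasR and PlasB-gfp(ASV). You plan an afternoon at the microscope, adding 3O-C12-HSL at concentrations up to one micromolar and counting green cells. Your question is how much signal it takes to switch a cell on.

You might see only darkness, because that plasmid can fail to deliver detectable LasR activity. Delete lasI alone, unless you have shown that complementation works. Then watch for at least six hours. Despite its tag, this GFP can have a half-life near six hours, so brightness levels off slowly and takes longer to clear. One micromolar may also fall short of saturation. Try logarithmic steps from one nanomolar to at least ten micromolar, establish the plateau, and concentrate further doses around the midpoint. Labs disagree on these behaviors, so test each in your own strain.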